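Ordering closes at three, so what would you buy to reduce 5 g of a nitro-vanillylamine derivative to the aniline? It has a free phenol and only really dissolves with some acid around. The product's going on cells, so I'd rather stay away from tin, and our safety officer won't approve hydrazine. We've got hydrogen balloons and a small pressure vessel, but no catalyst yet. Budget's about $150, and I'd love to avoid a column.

Buy 5 g of 10% Pd/C, about 50% water-wet, which should fit your budget. It works well in acid and filters off, so you shouldn't need a column. Add acetic acid, Celite and 0.2 µm PTFE filters if you have none.

Try 200 mg first. For the full batch, put 0.5 to 1 g of wet catalyst under nitrogen and add the substrate, ideally as the free base, in about 100 mL of 4:1 methanol/water with 5 to 10 mL of acetic acid. Stir hard at room temperature under balloons, watching for warming. You'll need roughly 2 L of hydrogen, so expect refills. If it's sluggish, use the vessel at 2 to 3 bar, provided it's rated for hydrogen. Stop once it's complete, since forcing conditions can cleave the benzylic amine.

Hydrogenating in HCl may chlorinate an electron-rich phenol ring, an uncertain risk here but easily avoided. If you need HCl for solubility or have the hydrochloride, check the trial by positive-ion LC-MS for a 3:1 pair 34 and 36 above the product.

Purge, filter through Celite and keep the cake wet, as it can ignite. Pass the filtrate through the membrane to remove palladium fines, then add 2.1 equivalents of HCl (1.1 if you started from a hydrochloride), evaporate, strip from ethanol and crystallize from ethanol/ether. Keep it as the dihydrochloride, because the free aminophenol browns in air. For sensitive cell assays, check residual palladium by ICP-MS.

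I'd choose differently only if your derivative has an alkene, an aryl chloride, bromide or iodide, or a benzyl protecting group. In that case, order iron powder and use about five equivalents in warm aqueous ethanol with acetic acid, accepting a messier workup.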